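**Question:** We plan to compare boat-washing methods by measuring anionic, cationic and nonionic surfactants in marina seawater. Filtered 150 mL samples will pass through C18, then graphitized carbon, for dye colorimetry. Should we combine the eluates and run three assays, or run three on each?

**Best answer:** Combining brings in more of everything, including whatever hinders detection. Such companions depress a signal that clean standards give in full. Sheep nasal swab extracts, for instance, can inhibit PCR so badly that using less reveals more infected animals.

Your hindrance is the anionics, mostly caught on C18. Mixed with the carbon's cationics, they can cut that reading by up to 80%, making a dirty washing method look clean. Cationics also happen to inflate cobalt thiocyanate readings of nonionics.

So keep the eluates apart. Elute each cartridge with 8 mL of acetonitrile, dry under nitrogen and redissolve in a measured 4 mL of water. Run all three assays on both, because separation is incomplete. For each class, multiply concentration by extract volume, add the two amounts and divide by 150 mL.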